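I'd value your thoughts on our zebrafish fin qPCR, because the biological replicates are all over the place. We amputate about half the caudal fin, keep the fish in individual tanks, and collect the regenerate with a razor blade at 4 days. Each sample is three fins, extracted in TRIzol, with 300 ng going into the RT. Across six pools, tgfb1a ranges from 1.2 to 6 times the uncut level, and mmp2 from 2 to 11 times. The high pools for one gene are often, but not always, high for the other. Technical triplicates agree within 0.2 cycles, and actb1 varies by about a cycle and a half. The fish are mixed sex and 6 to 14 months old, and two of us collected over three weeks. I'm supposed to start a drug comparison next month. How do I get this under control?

My best bet is inconsistent collection, since varying amounts of stump dilute the regenerate's signal and move both genes together. Next come age, sex and temperature, which affect regeneration rate, and then actb1, whose spread could contribute nearly threefold.

First, plot your six pools by collector, date and actb1 Ct. Rerun the cDNAs with rpl13a and eef1a1l1, normalizing to their geometric mean. If the spread shrinks, the reference was contributing.

Then pilot six pools from same-sex fish of similar age, held at 28 °C. Have one person cut at the amputation plane under a scope, at the same hour, photographing each fin first.

Size the drug study from that pilot's ΔCt standard deviation. At 0.5 cycles, six pools per group should detect a twofold change. Include vehicle and drug in every batch.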